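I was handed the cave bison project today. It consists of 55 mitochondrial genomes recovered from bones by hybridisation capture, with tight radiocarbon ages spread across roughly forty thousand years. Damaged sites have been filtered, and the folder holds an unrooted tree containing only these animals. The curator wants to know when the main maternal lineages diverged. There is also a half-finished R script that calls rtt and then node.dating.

My ages come from radiocarbon instead of a collection log, but I still have dated tips and an unknown root. The script would choose that root by regression, treating every bone as independent although relatives share most of their history. If it chooses badly, node.dating must stretch or squeeze branches against their mutation counts. Borrowing a published rate would leave that problem in place.

So my main change is to infer the root within the dating itself. I will put the calibrated ages on a forward-running calendar, express branches as substitution counts, and call BactDating with `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. The regression plot will serve only to explore temporal signal.

I have little evidence on how much this helps at such timescales, so I will compare both roots and check the fits in DiagnoDating. That means simulating substitutions on the dated trees and comparing branch-length mean, variance, maximum and internal share with mine, correcting for false discovery rate. I will also test residuals on posterior trees, since point estimates make their spread too narrow.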